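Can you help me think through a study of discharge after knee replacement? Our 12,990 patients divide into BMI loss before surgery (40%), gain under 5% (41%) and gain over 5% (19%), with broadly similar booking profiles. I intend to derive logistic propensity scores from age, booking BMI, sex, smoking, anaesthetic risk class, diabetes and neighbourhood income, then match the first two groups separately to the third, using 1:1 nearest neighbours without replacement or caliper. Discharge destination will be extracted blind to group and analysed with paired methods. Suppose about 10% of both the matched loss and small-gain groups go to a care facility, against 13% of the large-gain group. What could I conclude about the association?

I'll start with whether the supply of matches runs out. There are about 2,470 large-gain patients, against 5,200 with loss and 5,330 with small gain, so each comparison offers just over two candidates per patient. Without a caliper, poor pairs become a problem where large-gain patients locally outnumber candidates. That requires the odds of large gain to be more than twice their overall level, which should be uncommon with broadly similar booking profiles.

How much imbalance would I need to explain three percentage points? If, roughly, 5% of pairs were poor and each carried a ten-point difference in baseline risk, they would contribute only half a point. I would report the usual standardised differences, but I don't expect the missing caliper to change the answer.

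Next I set the gap against sampling noise. There would be about 320 facility discharges in the large-gain group and 250 in each matched group. The standard error of the difference is roughly 0.9 points, giving a 95% interval of about 1 to 5 points, which pairing should change little. Both comparisons share the same large-gain patients, so their agreement is not independent replication.

I also wonder about poor mobility or fluid retention, which could cause both weight gain and facility discharge. An unmatched factor that doubled risk would need a prevalence of roughly 55% against 20% to explain everything. That is a large imbalance, although a partial contribution is plausible, and it limits causal claims rather than the association itself.

I would conclude that gaining over 5% is associated with modestly more facility discharge than either loss or smaller gain among patients comparable on the matched characteristics: about three extra per hundred, or a risk ratio near 1.3. Loss shows no apparent advantage over small gain. The result applies to patients resembling the large-gain group and does not establish that preventing gain would change their destination.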